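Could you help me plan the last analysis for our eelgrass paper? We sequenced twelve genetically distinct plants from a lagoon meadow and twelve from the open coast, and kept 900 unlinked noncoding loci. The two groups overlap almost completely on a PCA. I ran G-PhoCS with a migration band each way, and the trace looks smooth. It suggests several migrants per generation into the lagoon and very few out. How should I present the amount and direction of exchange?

Hold off on saying that genes flow mainly into the lagoon. Above roughly one effective migrant per generation, G-PhoCS can give a different amount, or the opposite direction, when you change only the seed. The probable reason is that populations this thoroughly mixed keep little record of which way lineages moved. A chain can settle on one of several explanations and still have a smooth trace and tight intervals. I would proceed as follows.

1. Bring your total to at least three independent chains, each with its own seed.
2. For each chain, undo any output scaling and calculate Nm(coast to lagoon) = M(coast to lagoon) × θ(lagoon) / 4. M is the mutation-scaled migration rate, and θ is the mutation-scaled size of the receiving population. Use the coastal θ for the reverse band.
3. Compare amounts and directions. If either band exceeds about 1, distrust both, including your apparently tiny outflow. Do not merge conflicting chains or try to adjust them, since no correction factor is established.
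4. Before claiming a direction, simulate sequences with your population sizes, split time and sampling. Use one-way and symmetric migration at Nm of 0.01, 0.1, 1, 2 and 10, and analyse each dataset repeatedly with your real settings. See whether the true direction comes back and whether equal exchange comes out lopsided. The threshold rests on limited evidence, so this also shows where it lies for your data.
5. Tabulate every chain. If you summarise with the highest Nm, call it a maximum, because it leans upward.
6. Seek separate support for extensive exchange, such as near-zero FST or a site-frequency-spectrum model.

Unless both the chains and the simulations justify more, write: "Gene flow between the meadows was high (Nm > 1), enough to limit neutral differentiation. G-PhoCS can be unstable at this level, so we leave its exact amount and direction unresolved."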